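L-glucose is the mirror image of ordinary glucose, and nematodes cannot metabolise it. It seems an ideal osmotic control, yet it can reproduce a glucose response, possibly through shared chemical reactivity. Subtracting its effect then erases part of the real one.

An old solution of the nitric oxide donor S-nitrosocysteine looks equally harmless, since the donor has decayed. On brain sections, though, it can nearly abolish receptor signalling, probably through decomposition products. In each case, a control was trusted for what it lacked, while what it retained went untested.

**Exercise**

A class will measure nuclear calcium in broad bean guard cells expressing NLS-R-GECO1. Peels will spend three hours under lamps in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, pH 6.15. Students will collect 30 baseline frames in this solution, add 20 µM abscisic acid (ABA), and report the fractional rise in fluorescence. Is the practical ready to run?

**Solution**

Everything is measured against one condition whose inactivity is taken on trust. If that condition evokes the response under study, some of the treatment's effect vanishes in the arithmetic.

Like the mirror sugar and the spent donor, the opening buffer appears to lack anything stimulating. Should it excite nuclei, baseline fluorescence F₀ will be too high, (F − F₀)/F₀ too low, and the class will underrate ABA.

The fact you need comes from Arabidopsis: as little as 20 µM CaCl₂ causes repeated calcium fluctuations in guard cell nuclei, and 50 mM KCl does not prevent them. Bean may differ, so first record for 45 minutes with and without CaCl₂, including a switch to vehicle alone. If omission flattens the traces, keep the full buffer for opening, but take the five-minute baseline without added calcium. Give ABA in that same solution, and verify that it still evokes a response.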